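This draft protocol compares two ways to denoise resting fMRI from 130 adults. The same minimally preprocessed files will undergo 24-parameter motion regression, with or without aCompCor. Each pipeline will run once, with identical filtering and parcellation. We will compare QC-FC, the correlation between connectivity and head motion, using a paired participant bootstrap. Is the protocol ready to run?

Unequal motion between groups is the usual objection, but both pipelines receive the same scans.

The uncertainty comes entirely from resampling within one run, which understates it if an arbitrary upstream choice moves the answer. Resampling plankton RNA reads, for example, cannot show that another reference database would reverse the inferred feeding mode. In fMRI, ICA-AROMA's random start shifts whole-cohort QC-FC, especially when DiCER follows, so those pipelines need about ten runs.

That problem requires a step whose output varies. Motion regression and aCompCor are deterministic on fixed inputs, so reruns would return the same numbers. Proceed as drafted.

1. Run each pipeline once on the shared files.
2. Calculate QC-FC for every connection, and summarise its signed mean and median absolute value.
3. Bootstrap participants, keeping their two results paired, and report the difference with its interval.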